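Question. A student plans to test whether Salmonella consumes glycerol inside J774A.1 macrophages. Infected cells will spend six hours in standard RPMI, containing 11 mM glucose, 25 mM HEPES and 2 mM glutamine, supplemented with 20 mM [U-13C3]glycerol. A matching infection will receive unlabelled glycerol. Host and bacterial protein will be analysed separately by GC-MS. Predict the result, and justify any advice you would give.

Model answer. Natural 13C might be mistaken for incorporation, but the matching unlabelled infection supplies the baseline needed to correct for it.

More troubling is that the organism under study receives its tracer second-hand, from a host with something better to eat. Cells often neglect a minor carbon source while a preferred one is available. When such a cell controls the supply, a blank result may say nothing about the appetite of the final recipient.

These macrophages have abundant glucose, so I predict little or no 13C excess in either fraction. The student might conclude that Salmonella ignores glycerol when it may never have been offered any. With Listeria in this same line, glucose at only 2.5 mM can eliminate glycerol labelling in host and bacteria alike, probably by hindering uptake, although the cells look well. Salmonella occupies a vacuole whereas Listeria lives in the cytosol, so the prediction needs testing.

The student should keep the planned condition as one arm of a pilot. For the other, cells grown with glucose should be washed at infection and given glucose-free RPMI containing 20 mM labelled glycerol and 2 mM glutamine, with no glucose in later changes. Withdrawal harms these macrophages, so it should last only about six hours, with viability and bacterial counts checked against the fed arm. If only the glucose-free arm is labelled, the original plan gives a false negative, and glucose must be left out during labelling.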